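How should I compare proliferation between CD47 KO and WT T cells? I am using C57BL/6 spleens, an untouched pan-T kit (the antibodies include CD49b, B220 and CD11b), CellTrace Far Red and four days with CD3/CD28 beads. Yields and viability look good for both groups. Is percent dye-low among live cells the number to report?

The usual first move is to count all dye-low cells, but some may be NK cells. Immature ones lacking CD49b, B220 and CD11b slip through your kit. KO spleens have more, and they divide in these cultures, especially KO ones.

Stain both genotypes for CD3, CD4, CD8 and NK1.1 after isolation and at readout. Compare CD3−CD4−CD8−NK1.1+ percentages, plate your intended T-cell number divided by CD3+ purity, and report dilution in NK1.1-negative CD4+ and CD8+ cells. The resulting error is not well characterized, so confirm any difference with sorted T cells.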